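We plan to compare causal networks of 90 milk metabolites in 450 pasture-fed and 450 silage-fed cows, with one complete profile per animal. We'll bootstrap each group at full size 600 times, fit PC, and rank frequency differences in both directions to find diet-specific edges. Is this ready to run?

Comparing how often two datasets yield an edge raises the question of whether they have the same amount of evidence behind them. Where one is larger, it detects weak shared edges that the other misses. Resampling then has to follow the question: full-size bootstraps to preserve power for edges unique to the larger, and a larger set subsampled to match for edges unique to the smaller.

All of that requires a size gap, and you have 450 complete profiles on each side. Neither diet has a numerical advantage, and there is nothing to trim.

Run it as written. Draw 450 with replacement from each group, and use the same two frequency tables for both lists, simply reversing the subtraction.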